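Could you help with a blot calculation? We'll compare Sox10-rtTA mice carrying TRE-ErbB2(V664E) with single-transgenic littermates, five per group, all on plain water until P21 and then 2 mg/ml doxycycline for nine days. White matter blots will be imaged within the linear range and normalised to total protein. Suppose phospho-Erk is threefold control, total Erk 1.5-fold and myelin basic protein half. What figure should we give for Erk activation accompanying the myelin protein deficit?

The first thing I'd check is the denominator. Total-protein normalisation assumes that samples have broadly similar composition, and white matter with half its myelin basic protein may not. If myelin contributes less protein, everything else becomes relatively enriched in an equally loaded lane. As a rough illustration, if myelin supplied 30% of the protein and half were lost, other proteins would appear about 1.2-fold higher. That could explain part of the rise in total Erk, but it affects phospho-Erk equally and cancels when you divide one by the other.

I also considered expression of the transgene before doxycycline, since tetracycline-responsive promoters can leak. To change the story, leak would need to drive substantial signalling before P21, whereas uninduced expression is usually a small fraction of the induced level. Even then, it would alter when the changes began, and would leave the ratio measured at P30 intact. You would need uninduced double transgenics to establish the onset strictly, but you don't need them for this calculation.

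Give the figure as a twofold increase in phospho-Erk relative to total Erk, from 3.0 divided by 1.5, accompanying a 50% reduction in myelin basic protein. Calculate the ratio for each mouse and scale it to the control mean. Report the threefold phospho-Erk and 1.5-fold total Erk values alongside it, so readers can see that both Erk abundance and its relative phosphorylation rose. These figures describe white matter as a whole after nine days of doxycycline.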